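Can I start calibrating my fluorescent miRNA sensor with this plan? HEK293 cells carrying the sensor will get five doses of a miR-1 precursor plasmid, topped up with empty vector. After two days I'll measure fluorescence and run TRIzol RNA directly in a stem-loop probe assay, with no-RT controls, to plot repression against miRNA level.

Best answer: Your reference measurement is made on samples in which source and product rise together. A method that senses both can give a smooth but wrong calibration, and a control lacking a step that both need will look fine.

Here, carried-over plasmid can add signal at every dose without repressing anything. The sensor would seem to need more miR-1 than it really does.

DNA encoding a precursor can register in stem-loop assays, probe included. Since this mostly requires reverse transcription, probably because the enzyme can copy DNA, no-RT controls cannot clear your samples. Treat RNA from every dose with DNase I, using 4 units per 5 µg for an hour at 37°C. Add EDTA to 5 mM, inactivate for 10 minutes at 75°C and remeasure. Compare treated and mock-treated aliquots at 10 ng each, looking for a fall in normalised signal, and build the calibration from the treated series.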